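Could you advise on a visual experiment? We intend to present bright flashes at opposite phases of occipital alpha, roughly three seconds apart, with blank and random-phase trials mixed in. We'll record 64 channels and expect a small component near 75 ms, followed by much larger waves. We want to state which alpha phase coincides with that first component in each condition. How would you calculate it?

The awkward part is having a small event of interest just ahead of a big one. Methods that centre their window on a time point mix in whatever comes next, and if that is similar across conditions, the results may be too.

Your larger visual waves could therefore drag both 75 ms phases toward one angle, suggesting that the flashes were mistimed. With loud sounds, a zero-phase filter can reduce opposite onset phases to a gap near 40° within 60 ms, while a causal estimate keeps about 170°. Backward leakage is the likely explanation. Whether flashes do as much needs checking.

Choose a causal method from the outset, because getting onset right won't guard against this collapse, and the collapse itself can't tell you that you missed. Apply the endpoint-corrected Hilbert transform to raw segments finishing at onset and at each person's component latency, passing 0.75 to 1.25 times their alpha frequency. Use the first for accuracy and report the second, acknowledging that it lags and mainly reflects preflash activity. Finally, add the mean random-phase flash response to the blanks and compare both methods. Convergence confined to the zero-phase version would confirm that your recordings are susceptible.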